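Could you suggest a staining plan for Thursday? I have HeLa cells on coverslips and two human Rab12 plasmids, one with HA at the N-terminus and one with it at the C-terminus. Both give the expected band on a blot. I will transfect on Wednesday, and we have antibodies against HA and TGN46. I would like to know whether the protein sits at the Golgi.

Wash out the cytosol before you fix. With either tag position, overexpressed Rab12 has a soluble pool that masks its Golgi signal, and fixative locks that pool in place.

Rinse the live cells in cold buffer (110 mM potassium acetate, 20 mM HEPES pH 7.2, 2 mM magnesium acetate). Add 40 µg/mL digitonin in that buffer for 5 minutes on ice. Rinse, soak for 5 minutes in fivefold buffer, rinse again, then fix and stain.

Results vary between labs, so check against an unextracted coverslip that the haze clears while TGN46 keeps its shape.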